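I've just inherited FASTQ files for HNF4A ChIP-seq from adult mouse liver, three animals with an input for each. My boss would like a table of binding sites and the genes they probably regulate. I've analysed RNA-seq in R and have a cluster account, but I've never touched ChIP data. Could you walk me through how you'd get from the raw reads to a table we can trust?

I'd run nf-core/chipseq on your cluster, which handles trimming, alignment, duplicates, peak calling and QC. Give it a samplesheet pairing each ChIP with its own input, choose narrow peaks, and use mm10 with the matching annotation and ENCODE blacklist. Run the test profile first to catch cluster problems, and confirm the animals' sex and feeding state, since both affect liver regulation.

In the MultiQC report, look for roughly 20 million usable reads per sample and at least 1% of reads in peaks, though good HNF4A data should comfortably exceed that, with tens of thousands of peaks. Open the bigWigs in IGV and check for sharp peaks near Apoc3, Apob and Hnf1a that are absent from the inputs.

Keep peaks found in at least two animals, investigating any animal that looks much weaker. Run HOMER or MEME-ChIP on 200 bp around the summits, where the HNF4 motif should be a top hit. If it isn't, check the sample labels and antibody before continuing.

Then keep peaks whose 250 bp around the summit overlaps ENCODE liver DNase-seq peaks from comparable adult mice. Even significant peaks in closed chromatin often fail validation, adding false enhancers and target genes. Some will be real, so save them separately, and reconsider the filter if they carry the HNF4 motif about as often as those you keep.

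In R, use ChIPseeker to assign each peak to its nearest TSS. Report coordinates, signal, supporting animals, motif presence, gene, distance and liver expression.

The gene assignments are the least certain part, because enhancers can skip their neighbours and many bound sites have little effect. Add differential expression from a public liver Hnf4a knockout dataset on GEO, and rank genes that are both bound and changed as your likeliest targets.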